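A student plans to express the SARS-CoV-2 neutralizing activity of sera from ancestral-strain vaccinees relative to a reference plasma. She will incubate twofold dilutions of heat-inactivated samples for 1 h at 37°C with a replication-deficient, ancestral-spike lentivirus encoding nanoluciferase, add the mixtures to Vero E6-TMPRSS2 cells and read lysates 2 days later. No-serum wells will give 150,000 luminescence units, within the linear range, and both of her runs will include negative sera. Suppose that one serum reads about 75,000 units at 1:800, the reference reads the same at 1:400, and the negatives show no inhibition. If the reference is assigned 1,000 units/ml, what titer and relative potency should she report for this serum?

The no-serum wells define full infection at 150,000 units, so a reading of 75,000 corresponds to 50% neutralization. The signal is within the linear range, and the negative sera show that serum alone does not suppress it. The test serum therefore reaches its 50% endpoint at 1:800 and the reference at 1:400.

One might wonder about the choice of Vero cells, because these monkey cells partly restrict HIV-based vectors after entry. That would matter if it left too little signal to measure inhibition reliably. Here the signal is ample, and the restriction acts equally in the serum, reference and no-serum wells. It cancels when readings are expressed as a fraction of the control.

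The 50% neutralization titer, or NT50, is the reciprocal of the endpoint dilution, giving 800 for the serum and 400 for the reference. A serum that can be diluted twice as far for the same effect has twice the activity, so its relative potency is 800 ÷ 400 = 2. Multiplying by the value assigned to the reference gives 2 × 1,000 = 2,000 units/ml. No further dilution correction is needed, since the titers already account for it.

She should report an NT50 of about 800 against ancestral-spike pseudovirus and a potency about twice that of the reference, or approximately 2,000 units/ml.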